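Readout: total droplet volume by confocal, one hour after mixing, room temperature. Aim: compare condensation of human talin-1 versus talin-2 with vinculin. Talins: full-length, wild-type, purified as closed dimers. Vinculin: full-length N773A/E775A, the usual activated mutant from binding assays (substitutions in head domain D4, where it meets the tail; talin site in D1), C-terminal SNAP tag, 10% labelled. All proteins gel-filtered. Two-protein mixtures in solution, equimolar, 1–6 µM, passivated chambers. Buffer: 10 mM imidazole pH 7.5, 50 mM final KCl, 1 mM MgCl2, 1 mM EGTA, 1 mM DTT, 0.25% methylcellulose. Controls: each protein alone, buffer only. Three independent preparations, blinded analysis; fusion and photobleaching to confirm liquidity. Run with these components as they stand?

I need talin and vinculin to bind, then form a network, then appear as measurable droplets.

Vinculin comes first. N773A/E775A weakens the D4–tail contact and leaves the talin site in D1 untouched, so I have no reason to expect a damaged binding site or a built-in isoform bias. An undamaged site may still be unavailable, though. The tail also grips D1 directly, and neither substitution touches that interface. I need to know whether the label "activated" carries over from binding assays to a mixture in which talin is closed and nothing else is present to open it. Vinculin would have to escape its own tail, capture a mostly buried talin site, and do so often enough to connect many molecules.

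That is a much harder task than detectable binding, although no argument from the domain map tells me whether it fails. What settles it is empirical: with only the D4 contact weakened, these mixtures tend to stay clear, while full-length vinculin released at both contacts condenses with talin. My controls guard against false droplets and would do nothing about an absence of real ones.

I will not run these components as they stand. I will introduce K944Q, R945Q and K1061Q into the existing SNAP-tagged mutant and use that one protein with both wild-type talins, so the comparison stays fair. First I will test both vinculin versions against talin-2 at the top concentration, looking for round, fusing droplets with the new one, and then move on to the titration.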